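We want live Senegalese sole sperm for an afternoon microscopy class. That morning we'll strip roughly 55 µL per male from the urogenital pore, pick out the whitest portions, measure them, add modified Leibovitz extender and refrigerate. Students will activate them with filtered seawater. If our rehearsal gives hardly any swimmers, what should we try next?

Start with the interval between collecting and preserving. Taking a sample doesn't stop its components reacting, and the original state is steadily lost. Even after boiling, the protein partners SpyCatcher and SpyTag can apparently keep bonding, so a late gel misreports the earlier mixture.

Your reacting partners are sperm and urine, which is nearly always present in stripped sole milt and probably causes premature activation. Sorting prolongs their undiluted contact, so stricter selection or new males could disappoint you again.

Try collecting directly into extender, since those few minutes shorten storage life. Load the syringe with 220 µL, draw in each drop as it emerges, even with urine, and mix gently. Measure afterwards and top up to four times the milt volume in extender. Keep it at 4 °C, strip as near class time as possible, and choose tubes by motility.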